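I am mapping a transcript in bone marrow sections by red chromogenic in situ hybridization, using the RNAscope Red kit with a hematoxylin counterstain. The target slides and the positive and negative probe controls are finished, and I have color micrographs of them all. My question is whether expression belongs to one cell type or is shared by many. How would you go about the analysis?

Collect TRITC/Cy3 fluorescence images of the slides you already have, and base your positive and negative calls on those. The chromogen is fluorescent without further treatment. Under transmitted light, hematoxylin in tightly grouped nuclei obscures dots in small cells while large, strong expressers remain obvious. A widely shared transcript can therefore appear to belong to one cell type.

Pick an exposure that shows weak dots, and use it for the negative probe too. Align each image with its color micrograph, which supplies the cell boundaries, and leave dots on shared edges unassigned. Disregard glow that is diffuse or also visible in green, since bone and red cells autofluoresce.

Choose intensity, size and dot-count cutoffs that fewer than 1% of negative-control cells pass. A cell is "not detected" only when it fails these in fluorescence and the positive control shows intact RNA.

Report percent positive separately from signal strength. Support for this masking effect is limited and qualitative, so score some cells both ways to learn how many brightfield loses in your sections.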